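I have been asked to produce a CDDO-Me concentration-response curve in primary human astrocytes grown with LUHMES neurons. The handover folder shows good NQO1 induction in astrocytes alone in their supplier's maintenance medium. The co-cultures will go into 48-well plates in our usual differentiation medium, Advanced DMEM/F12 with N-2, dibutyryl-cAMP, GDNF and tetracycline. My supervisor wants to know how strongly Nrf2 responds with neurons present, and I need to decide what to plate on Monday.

The natural first move is to copy the working doses into the co-culture and divide by matched DMSO wells. I should expect a flat curve at about 1-fold if I do. Medium based on Advanced DMEM/F12 can push astrocytic Nrf2 to an apparent ceiling, leaving a Keap1-directed drug nothing to add. My DMSO wells would be induced too, so normalizing would hide the cause.

Monday's plate will therefore compare media.

1. I will seed astrocytes alone at co-culture density and give them maintenance medium, our differentiation medium or Neurobasal with B-27 for the planned co-culture duration.
2. Each medium gets vehicle or 10 nM CDDO-Me for about 30 hours. I will dilute the strongest lysates to check that the NQO1 assay is linear.
3. I will calculate the baseline shift, B, as vehicle in test medium divided by vehicle in maintenance medium. Induction, F, is treated divided by vehicle within a medium. High B with F near 1 suggests saturation.
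4. Since NQO1 has other regulators, I will check that Nrf2 siRNA removes any rise and non-targeting siRNA leaves it.
5. If the response is saturated, I will replace the base first. Dropping cAMP or GDNF is a poor bet, because the rise occurs without them and without neurons. The responsible ingredient is unknown.
6. I will take a medium with B near 1 and intact F into co-culture, confirm differentiation and induction, and only then choose replicate numbers from the effect and its variance. More wells cannot recover a missing response.

Neurobasal with B-27 is my leading candidate, although its support is limited to astrocytes alone in a version with 20 mM added KCl. The evidence for the whole effect is narrow, so this plate will also tell me whether our astrocytes share it.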